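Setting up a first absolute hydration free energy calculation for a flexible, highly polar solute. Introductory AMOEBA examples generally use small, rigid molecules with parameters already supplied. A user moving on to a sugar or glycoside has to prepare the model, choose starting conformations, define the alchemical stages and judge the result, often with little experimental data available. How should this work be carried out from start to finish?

I would decouple the solute in water and vacuum, checking conformational sampling throughout.

1. Reproduce a small alcohol's published value.
2. Parameterize each anomer with Poltype2 using several conformers. For dilute glucose and its 1,4-linked oligomers, restore full oxygen quadrupoles, since the usual small-alcohol scaling (0.6 to 0.7) weakens hydration. For other sugars the choice is unsettled, so try both 0.7 and 1.0. Check torsions and water dimer energies against quantum calculations.
3. Solvate three distinct conformers in 40 Å boxes and equilibrate at 298 K and 1 atm with PME.
4. Remove electrostatics and polarization over about 10 windows, then soft-core van der Waals over 12 to 15, initially running 5 ns each.
5. Run the matching vacuum leg, using replica exchange if internal hydrogen bonds trap it.
6. Using MBAR, subtract solution decoupling from vacuum decoupling.

Look for good overlap, repeated rotamer transitions and starts agreeing within 0.5 kcal/mol. Without experimental values, judge accuracy on related polyols.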